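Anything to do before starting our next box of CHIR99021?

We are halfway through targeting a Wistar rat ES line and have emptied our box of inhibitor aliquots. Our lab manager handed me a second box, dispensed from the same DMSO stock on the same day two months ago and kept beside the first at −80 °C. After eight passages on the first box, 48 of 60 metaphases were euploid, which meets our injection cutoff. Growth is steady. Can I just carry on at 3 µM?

Most people would check the label, thaw a tube and dilute it as always, and that is the right thing to do here.

The time for more caution is when the compound comes from a different supplier. Products with similar stated purity can contain different impurities, and a change can leave rat ES cells with around twice the aneuploidy after only a few passages, although the cultures look healthy. Whether the impurities are responsible is unproven. In that situation you would hold back your working cells and karyotype parallel cultures after at least three passages in each product. Doing so for a new manufacturing lot is also a sensible precaution.

Your two boxes, however, were filled from one solution and stored together. The cells will receive the same material they have had all along, and your karyotype already reflects eight passages in it. A side-by-side test would compare that stock with itself.

Continue at 3 µM, note the supplier and lot in your records, and karyotype the targeted clones before injection as you normally would.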